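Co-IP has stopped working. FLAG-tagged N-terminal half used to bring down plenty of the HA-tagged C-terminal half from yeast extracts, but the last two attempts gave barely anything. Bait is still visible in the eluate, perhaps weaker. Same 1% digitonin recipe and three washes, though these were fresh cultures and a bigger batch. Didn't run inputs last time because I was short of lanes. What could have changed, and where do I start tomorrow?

My best bet is poorer extraction in the bigger batch, since the same 1% digitonin has to cope with more material and large volumes often lyse less well. Tomorrow, blot any saved extracts, then run your original small scale beside the scaled conditions using the same cells. Probe total lysate, cleared input, unbound and eluate for both tags.

1. If the proteins are in the total but not the cleared input, extraction is at fault. Restore the original ratio of buffer to cells and lyse in small aliquots. Digitonin also varies by lot and precipitates, so dissolve it fresh at 95°C and cool before use.
2. If HA is low in the total, suspect expression or plasmid loss. Grow fresh transformants under double selection, including the final big culture, and harvest at OD 0.8 to 1. If the halves share sequence, look for a full-length band, as recombination can rejoin them. Even with an essential protein, that makes one plasmid dispensable, so check whether the bigger batch was grown in YPD.
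3. If smaller bands appear, suspect proteolysis during longer handling. Work cold with fresh PMSF and inhibitor cocktail.
4. If much of the bait stays unbound, scale up the beads.
5. If inputs and bait recovery are good but HA is missing, the complex is dissociating. Keep washes brief, with 0.1 to 0.2% digitonin.

If only the small prep works, pool several small ones. To save lanes, run the diagnostic fractions on a second gel.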